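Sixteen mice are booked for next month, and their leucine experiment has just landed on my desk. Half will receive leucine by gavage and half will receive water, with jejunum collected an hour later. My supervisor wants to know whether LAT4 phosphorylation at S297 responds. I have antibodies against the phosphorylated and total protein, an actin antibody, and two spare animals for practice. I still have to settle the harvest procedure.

The customary harvest is to scrape and freeze, but that can leave too little intact LAT4 to measure. The likely reason is that scraping breaks cells while gut proteases are still present. I cannot count on staining as a fallback, since the established phospho-S297 antibody fails on cryosections.

So I will wash first and lyse last, all at 0–4°C with protease and phosphatase inhibitors. After opening and gently wiping each jejunum, I will shake short pieces through three changes of calcium- and magnesium-free PBS. They then get 30 minutes on the rotator with 2 mM EDTA. Five soft inversions in fresh PBS, followed by 15 hard ones in another change, should free the villi. I will pellet and rinse those before sonicating and spinning down membranes.

The wait bothers me, but phosphorylation differences can survive it. Any drift is unmeasured, so I will alternate groups and match their handling times. My two practice mice will show whether I get full-length LAT4 without prominent fragments before I commit the sixteen.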